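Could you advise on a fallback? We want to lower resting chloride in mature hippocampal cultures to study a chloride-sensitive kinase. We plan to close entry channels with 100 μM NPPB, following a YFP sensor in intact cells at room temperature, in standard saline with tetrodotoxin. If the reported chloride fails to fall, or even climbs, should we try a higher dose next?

Your plan counts on the drug changing only one of the things that set your readout. When an inhibitor also touches an opposing process, its effect can shrink or reverse. Aminooxyacetate, given to stop bacteria making hydrogen sulfide, can increase their output, probably because it also inhibits enzymes that consume the gas.

Chloride entry depends on voltage as well as on open channels, and NPPB happens to depolarize these neurons by roughly 10 mV. That lifts the passive equilibrium level of chloride by about half, and probably drives entry through routes left unblocked. If you dismissed a climb as acid quenching YFP, you could end up assaying your kinase in high chloride while believing it low.

A chloride channel blocker can really raise chloride, so test that before adding more. Apply NPPB alone and allow three to four minutes for the signal to settle. Repeat with gluconate replacing external chloride down to about 8 mM. Loss of the rise supports influx, whereas persistence points to pH or optical interference. Include a pH indicator, since the substitution can itself shift pH. Finally, measure NPPB's effect on voltage with gramicidin patches, and see whether it leaves the cell positive to the chloride reversal potential, as passive entry requires.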